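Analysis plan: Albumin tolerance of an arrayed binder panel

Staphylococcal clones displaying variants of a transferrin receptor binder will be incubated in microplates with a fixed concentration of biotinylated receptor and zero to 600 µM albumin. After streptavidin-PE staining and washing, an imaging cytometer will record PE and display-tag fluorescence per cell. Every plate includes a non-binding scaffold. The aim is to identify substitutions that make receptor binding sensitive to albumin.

Each cell's PE intensity arises from captured receptor, but near-physiological albumin may raise it while leaving non-binders unchanged. Scaffold wells therefore cannot define the no-competition curve.

Every plate will carry an unrelated receptor binder without albumin affinity across the entire titration. We will subtract background, normalize to display, and divide each variant's fold change from zero albumin by the reference's. Values well below one will flag possible competition. Because evidence for the rise is limited and the ratio assumes equal proportional enhancement, a second reference will check both.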